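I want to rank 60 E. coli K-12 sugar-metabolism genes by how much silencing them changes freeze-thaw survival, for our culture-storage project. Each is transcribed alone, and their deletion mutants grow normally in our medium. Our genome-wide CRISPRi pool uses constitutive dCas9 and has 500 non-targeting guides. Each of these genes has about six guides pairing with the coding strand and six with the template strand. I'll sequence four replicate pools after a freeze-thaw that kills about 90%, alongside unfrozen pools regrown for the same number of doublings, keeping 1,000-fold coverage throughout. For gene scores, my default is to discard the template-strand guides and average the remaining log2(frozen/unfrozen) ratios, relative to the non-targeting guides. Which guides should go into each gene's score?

Let's start with what you'd be throwing away. Within a gene, dCas9 blocks RNA polymerase well when the guide pairs with the coding strand, and much less well when it pairs with the template strand, so you have the orientation right. If real silencing gave a log2 ratio of −1 and the template guides gave around −0.2, averaging all twelve would give −0.6. You'd lose 40% of the signal to cut independent noise by about 30%, and the dilution would vary between genes.

Could the template guides serve as a baseline for each gene instead? That would help if binding there had some separate effect, but they can repress a little, so subtracting them would remove signal and add noise. The obvious local effect, silencing downstream genes in an operon, doesn't apply because each gene is transcribed alone.

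Then does anything run out? With constitutive dCas9, guides could disappear before you ever freeze, but these deletions grow normally, and matching the doublings should largely cancel guide-specific growth costs. The kill is a bottleneck, yet 1,000-fold coverage throughout means about 1,000 survivors per guide, or roughly 3% sampling noise. Even 100 survivors would give only 10%, before averaging over six guides and four pools. Nor should leftover protein hide a phenotype, since continuous silencing dilutes it about a hundredfold in seven doublings.

That leaves the odd weak or off-target guide. Averaging six limits its influence, though genes with nearly equal scores may still swap places, and adding six mostly weak guides wouldn't sort those out.

So I'd keep your default. Average the guides that pair with the coding strand, relative to the non-targeting guides, and leave the template-strand guides out.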